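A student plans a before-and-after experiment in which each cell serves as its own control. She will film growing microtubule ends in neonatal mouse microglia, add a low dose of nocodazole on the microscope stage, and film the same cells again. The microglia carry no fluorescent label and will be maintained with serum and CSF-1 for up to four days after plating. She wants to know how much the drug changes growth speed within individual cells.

Growing ends show up as comets at low reporter levels, and in neonatal mouse microglia grown with serum and CSF-1, single-stranded AAV-DJ reaches those levels in two days.

Question 1. Why not choose a microglia-evolved capsid and wait 5-7 days?

Answer. That choice assumes that standard capsids fail and that single-stranded vectors are too slow, which is unsafe for these cultures. The wait would also overrun her four days.

Question 2. How should she label and film the cells?

Answer. She should add single-stranded AAV-DJ carrying CBh-driven plus-tip eGFP at an MOI of 5 × 10^4. Two days later, she should collect 300 spinning-disk frames, one per second, for each movie. Pairing the movies changes nothing about delivery.

Question 3. What else belongs in her first run?

Answer. Outcomes differ from lab to lab, so she should compare untreated, virus-only and 5 µg/mL LPS wells at 48 hours for labeling, comets, survival and expression of Nos2, Ptgs2 and Il1b. She should expect virus-only cells to be trackable, healthy and unactivated, and once they prove so, record her baselines and add the nocodazole.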